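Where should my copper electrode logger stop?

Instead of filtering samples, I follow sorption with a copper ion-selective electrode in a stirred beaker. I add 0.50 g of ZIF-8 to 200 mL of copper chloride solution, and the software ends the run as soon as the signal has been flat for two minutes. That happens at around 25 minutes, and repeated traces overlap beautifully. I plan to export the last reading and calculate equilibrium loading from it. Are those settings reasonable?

Switch off the automatic stop. A trace is also flat at the bottom of a dip, so your software could be quitting just before copper starts to return.

ZIF-8 can take up copper fast and then release some, probably because binding is weak and the framework breaks down. Equilibrium loading can end up around a fifth to a quarter under the half-hour figure, even with plenty of solid. Overlapping traces show only that the early behaviour repeats. Not every lab sees a rebound, so find out whether your beaker does.

1. Log replicate runs for 24 hours. This is the change that matters most. Record pH too, and cover the beaker against evaporation.

2. Verify the electrode, which senses free copper ions and can suffer from drift and chloride interference. Withdraw small aliquots at, say, 10, 30, 60 and 120 minutes and 6 and 24 hours. Filter them at once and measure copper independently.

3. Convert dissolved concentrations to loading with q = (C₀ − Cₜ)V/m, where C₀ and Cₜ are the initial and current values, V is 0.200 L and m is 0.50 g. Treat C₀V/m purely as an upper limit.

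4. Look at the whole concentration curve. A trough followed by a rise exceeding run-to-run variation, confirmed by the aliquots, means release.

5. Use the late, level stretch for equilibrium, requiring several well-spaced successive readings to agree within error. Label the loading at any trough as transient.

6. If loading declines, disregard any pseudo-second-order output. The equation t/q = 1/(kqₑ²) + t/qₑ, with rate constant k and equilibrium loading qₑ, allows only an increase. Watch for curvature in t/q against t.

7. Run diffraction on fresh and spent powder, then weigh and digest the spent solid to close the copper and zinc balances. A new phase means your plateau describes the transformation product.

Keep your existing results, labelled with their contact times, and compare them only with values for similar times and copper-to-solid ratios.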